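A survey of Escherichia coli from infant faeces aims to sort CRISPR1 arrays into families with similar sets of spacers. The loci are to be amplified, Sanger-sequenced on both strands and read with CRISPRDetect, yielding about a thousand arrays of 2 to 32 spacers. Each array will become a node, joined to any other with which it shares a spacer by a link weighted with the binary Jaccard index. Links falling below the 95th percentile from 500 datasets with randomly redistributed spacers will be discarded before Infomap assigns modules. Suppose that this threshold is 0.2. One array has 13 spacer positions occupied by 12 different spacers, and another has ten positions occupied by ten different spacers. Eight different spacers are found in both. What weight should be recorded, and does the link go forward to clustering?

Let's put the two arrays on the board as sets, since the binary Jaccard index asks only whether each spacer is present. The first has 12 different spacers, because one of its 13 positions is a duplicate, and the second has ten. With eight shared, the union is 12 + 10 − 8 = 14.

Does ignoring the duplicate distort anything? If we counted copies, the overlap would still be eight, because the second array has only one copy of each spacer, and the union would rise to 15. We would get 0.53 instead of 0.57, a small change beside the distance to 0.2. Counting copies would matter much more for heavily duplicated arrays or links near the threshold. Here the aim is to group similar sets of spacers, so presence or absence is the appropriate measure.

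Now we walk through what the handling could do to these particular sequences. PCR can slip between repeats and lose or duplicate a unit, Sanger quality falls towards the ends of reads, and CRISPRDetect can misplace a spacer boundary. However, at about 61 bases per repeat and spacer, these arrays are only around 600 to 800 bases long, well within reach of reads from both ends. A spurious duplicate would leave the binary score untouched, and miscalled bases would usually make shared spacers look different. With the set sizes unchanged, we would have to fall from eight shared spacers to three, giving 3/19, before the link failed. Five false matches between distinct spacers are not plausible.

We record a weight of 8/14, or about 0.57. It is well above the 0.2 threshold, so the link is kept and goes forward to Infomap.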